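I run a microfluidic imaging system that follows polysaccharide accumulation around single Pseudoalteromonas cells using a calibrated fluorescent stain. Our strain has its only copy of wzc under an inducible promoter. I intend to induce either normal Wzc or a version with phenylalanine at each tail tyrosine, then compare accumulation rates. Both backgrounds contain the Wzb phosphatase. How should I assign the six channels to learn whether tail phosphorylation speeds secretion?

Give four channels to strains with native tails: the parent, inactive Wzc with alanine replacing its Walker A lysine, a wzb deletion, and inactive Wzc in that deletion. Induce them equally. Faster accumulation without kinase activity and slower accumulation without Wzb means phosphorylation acts as a brake, while the reverse makes it an accelerator. Both inactive strains should run alike if Wzb opposes this kinase.

Your phenylalanine construct cannot establish direction alone. Where tyrosine hydroxyls join subunits, removing them can separate the complex as phosphorylation would, and time-resolved imaging will not reveal that mistake.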